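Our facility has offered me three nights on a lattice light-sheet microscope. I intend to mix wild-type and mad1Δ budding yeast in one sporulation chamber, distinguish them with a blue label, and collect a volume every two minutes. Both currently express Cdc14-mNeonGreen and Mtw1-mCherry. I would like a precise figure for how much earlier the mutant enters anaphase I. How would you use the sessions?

The natural first move is to pinpoint Cdc14 release in every cell. Faster imaging cannot make that a sound endpoint, however, because mad1Δ and mad2Δ often release Cdc14 before kinetochores split into the metaphase I pair. You would get a precise overestimate of the mutant's lead.

Before your booking, prepare strains with the green tag on Rec8 instead. Spend the first night confirming that bulk Rec8 loss coincides with poleward movement in both genotypes, and choose a single detection rule. Use the beginning of the abrupt, sustained decline, as a pericentromeric fraction stays until meiosis II.

On the second night, record kinetochore reclustering (A), splitting (B) and Rec8 loss (C). Present B − A and C − B along with C − A. Expect the mutant to lose time before metaphase and gain time during it, which your single figure would blur.

On the third night, repeat with mad3Δ included, since it removes the checkpoint while retaining normal event order. If you also film the original strains, treat release as its own event and keep cells that release early.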